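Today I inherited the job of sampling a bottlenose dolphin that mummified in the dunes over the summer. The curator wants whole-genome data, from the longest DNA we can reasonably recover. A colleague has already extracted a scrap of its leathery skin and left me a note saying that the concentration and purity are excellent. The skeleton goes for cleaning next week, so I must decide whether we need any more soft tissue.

The natural move is to submit that skin extract. Yet its concentration tells me almost nothing about fragment length, and months of sun may have damaged it. Buried muscle can keep longer DNA despite yielding less.

I will therefore cut deep back muscle, enough for several extractions, and store it at −20 °C. I will skip ethanol, since frozen muscle tends to stay more intact.

Reports from different labs disagree, so I will let a gel of both tissues decide, and check for microbial DNA by shallow sequencing.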